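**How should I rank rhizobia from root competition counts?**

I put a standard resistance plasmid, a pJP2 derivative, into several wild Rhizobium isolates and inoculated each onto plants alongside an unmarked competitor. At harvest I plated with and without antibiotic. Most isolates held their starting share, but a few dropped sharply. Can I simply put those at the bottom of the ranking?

**Best answer:** Not yet. Some wild isolates readily lose this plasmid despite its RK2 par genes, and their plasmid-free cells get counted as competitors. Half retention can fake a threefold disadvantage.

Grow each marked isolate alone on plants, without antibiotic, until your usual harvest. Plate nonselectively and patch at least 100 colonies onto antibiotic. If nearly all grow, keep your counts. Otherwise, identify sensitive colonies from the mixtures by strain-specific PCR before ranking. As a rougher fallback, divide resistant counts by the retained fraction before subtracting them from totals.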